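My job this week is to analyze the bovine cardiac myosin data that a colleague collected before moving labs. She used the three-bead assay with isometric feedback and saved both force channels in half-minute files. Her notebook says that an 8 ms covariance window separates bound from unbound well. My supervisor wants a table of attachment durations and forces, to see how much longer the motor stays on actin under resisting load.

I should stitch candidates together first, wherever the gap is below 16 ms (two windows) and the steered motor bead stays away from its baseline force throughout. I need both tests, since a short gap alone might be a real release and rapid rebinding. Long unbound stretches nearby will tell me the baseline and its noise.

My reason is that covariance can flick upward mid-attachment when feedback is on. I will still find candidates by fitting two Gaussians and requiring peak-to-peak transitions, but those flicks can satisfy that requirement too. I would then tabulate shortened lifetimes and subtract loaded baselines from the early pieces. A minimum duration would merely throw away some of the pieces.

Once stitching is done, I can remove events under 16 ms and note that cutoff for rate fitting. Each force will be the average excluding the first and last 2 ms, minus the relaxed level after the true ending.

The gap limit is only a rule of thumb. I will try others, compare against no stitching, record the fraction stitched, and inspect events near zero load, where force cannot settle the matter.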